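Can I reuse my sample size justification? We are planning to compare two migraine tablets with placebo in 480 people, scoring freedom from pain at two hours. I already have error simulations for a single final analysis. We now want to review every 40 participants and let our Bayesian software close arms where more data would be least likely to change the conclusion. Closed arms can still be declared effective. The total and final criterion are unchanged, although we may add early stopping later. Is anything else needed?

Best answer: You need new simulations, because dropping arms by expected loss can push familywise type I error over target even with all 480 enrolled. Imagine a useless tablet that starts well. The software considers it settled and closes it, so no later patients pull its estimate down. Closing an unlucky placebo arm would flatter both tablets. This mechanism is plausible rather than proven, but you can measure the inflation by running your null scenario with dropping on and off.

Check that your existing design has enough power and leaves some type I error unused. Then give all arms the placebo response rate, enable dropping and count how often any tablet is declared effective. Postpone the first review by 40 participants at a time, keeping 480 overall, until that fraction meets your target. Confirm power afterwards.

Leave early stopping until this is done. Save each review's best decision and expected gain in the probability of deciding correctly, under both null and alternative. Replay with various cutoffs, stopping when the gain is no greater than the cutoff. Take the largest that meets both targets, and verify it with new seeds.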